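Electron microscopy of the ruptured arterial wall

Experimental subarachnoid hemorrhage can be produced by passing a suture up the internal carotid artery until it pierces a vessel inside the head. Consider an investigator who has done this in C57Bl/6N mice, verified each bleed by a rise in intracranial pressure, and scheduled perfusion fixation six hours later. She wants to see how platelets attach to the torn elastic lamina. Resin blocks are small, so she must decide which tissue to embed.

Her blocks must begin at the carotid canal. Although illustrations put the hole at the bifurcation, in this strain it usually appears in the proximal intracranial internal carotid. The artery turns sharply on entering the skull, and a stiff suture probably carries straight on. Embedding only the bifurcation would lose most tears.

The site varies among individuals, and probably with strain or suture size, so a pilot comes first. In freshly euthanized mice, advance the suture about 2 mm past resistance and leave it there. Open the skull laterally from the foramen magnum, lift off the calvarium, and press the cerebellum gently to ease the brain away. Record the exit, then cut the suture before removing the brain.

In experimental animals, divide the artery flush with the canal's inner opening while watching the blades. Include the bifurcation and short lengths of the middle and anterior cerebral arteries. Embed consecutive pieces and section the most proximal first, seeking a breach flanked by intact wall. These landmarks rest on limited dissection evidence and await histological validation.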